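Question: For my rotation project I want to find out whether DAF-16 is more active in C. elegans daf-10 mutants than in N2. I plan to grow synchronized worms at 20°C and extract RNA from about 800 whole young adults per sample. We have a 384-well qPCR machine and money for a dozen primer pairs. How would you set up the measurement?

Best answer: You will be inferring a protein's activity from its consequences, so ask what else must happen for each consequence to appear. Every added condition is a way for a true positive to look negative. Microbiologists meet this when they judge bacterial stickiness by settling. Cells must meet and form sinking clumps, so a protein that holds them together only after they are packed gets missed.

For you, the tempting shortcut is to borrow sod-3 and mtl-1 from daf-2 work, which assumes that active DAF-16 always induces them. In young daf-10 adults they stay near wild type, for unknown reasons, although the animals' long life largely needs daf-16. You would rule out a factor that matters.

In this mutant the signature happens to lie mostly in repressed targets. Order dod-24, dod-17, C32H11.4 and ZK6.11, expecting roughly two- to fourfold falls. Add sodh-1 as a less certain induced candidate, three reference genes, and sod-3 and mtl-1 for a daf-2 control. Use at least three biological replicates on identical bacteria, and average −ΔΔCt separately for induced and repressed genes. Because these genes have other regulators, repeat in daf-16 and daf-12 null backgrounds, comparing each double mutant with its single null. Credit DAF-16 only with changes that shrink significantly without it.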